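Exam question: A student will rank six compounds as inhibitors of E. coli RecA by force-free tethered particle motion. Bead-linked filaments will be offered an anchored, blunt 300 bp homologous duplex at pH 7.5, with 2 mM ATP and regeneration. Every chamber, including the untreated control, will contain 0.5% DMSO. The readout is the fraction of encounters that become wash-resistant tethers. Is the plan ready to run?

Model answer: Solvent effects are the obvious concern, but DMSO is matched throughout and so won't be mistaken for inhibition.

More important is that the measurement depends on invading a short, immobilized helix with no unpaired region. Such helices are seldom converted, probably because exchange is hard to start, and a reaction that barely proceeds leaves no room to measure a decrease. Here even the untreated filaments will make almost no tethers. Strong and useless compounds will look alike, and any ranking will reflect background.

The plan therefore needs a different target. Blunt ones almost never react at pH 7.5 and reach only about 5% of encounters at pH 6.5, whereas those with single-stranded ends reach about 10–20%. The student should anneal a 224-nucleotide strand to the centre of the 300-nucleotide anchored strand, leaving 38 bases at each end that are complementary to the invader, and gel-purify the hybrid. Before any compound is added, a pilot should show untreated filaments well above the roughly 1% expected without RecA. Because tails may also permit annealing, hits should be confirmed by reduced release of a bead on the outgoing strand.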